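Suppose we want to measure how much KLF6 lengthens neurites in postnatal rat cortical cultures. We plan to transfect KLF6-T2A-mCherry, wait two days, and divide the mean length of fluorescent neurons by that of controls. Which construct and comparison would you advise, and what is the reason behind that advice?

Fluorescence determines which neurons get measured, while KLF6 activity determines their extra growth. Your ratio therefore describes the particular construct. Untagged KLF6 gives roughly 1.3. The linked form gives less, probably losing most of the increase, although that amount is thinly supported. A ratio near one could thus conceal an active gene.

The advice rests on this observed shortfall, whose cause is unknown. Neither reduced protein levels nor poorer protein function has been established.

It follows that marking should be separated from the gene. Transfect untagged KLF6 with an EGFP plasmid at 4:1, and divide by a matched inert control.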